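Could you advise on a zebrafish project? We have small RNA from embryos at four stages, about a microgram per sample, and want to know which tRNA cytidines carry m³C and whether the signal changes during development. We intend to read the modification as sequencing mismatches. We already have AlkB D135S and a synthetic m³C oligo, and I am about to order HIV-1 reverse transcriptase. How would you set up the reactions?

Use ProtoScript II in its supplied buffer with 1 mM dNTPs and 10 mM DTT. HIV-1 RT looks attractive because it is error-prone, but general fidelity need not predict behavior at m³C. Although derived from M-MuLV, ProtoScript II crosses this base with strong misincorporation and tends to stop less often.

Add your oligo, ligate the 3′ adapter, and treat two-thirds with AlkB for two hours at 25 °C. Split the rest into untreated replicates. Reverse transcribe for one hour at 42 °C, then 16 hours at 35 °C, although the extension's benefit is unproven. Ligate the second adapter to the cDNA to preserve stops.

At each cytidine, divide non-C calls by coverage. Initially require 20 reads, 20% mutation and a drop of at least half after AlkB. Check position 32 of serine and threonine tRNAs, interpret stage differences as relative, and confirm new sites independently.

Evidence for the enzyme ranking is narrow, and sequence or buffer could change it. To check it, compare the fraction of oligo reads reaching the site, including stops, that are mutated read-throughs.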